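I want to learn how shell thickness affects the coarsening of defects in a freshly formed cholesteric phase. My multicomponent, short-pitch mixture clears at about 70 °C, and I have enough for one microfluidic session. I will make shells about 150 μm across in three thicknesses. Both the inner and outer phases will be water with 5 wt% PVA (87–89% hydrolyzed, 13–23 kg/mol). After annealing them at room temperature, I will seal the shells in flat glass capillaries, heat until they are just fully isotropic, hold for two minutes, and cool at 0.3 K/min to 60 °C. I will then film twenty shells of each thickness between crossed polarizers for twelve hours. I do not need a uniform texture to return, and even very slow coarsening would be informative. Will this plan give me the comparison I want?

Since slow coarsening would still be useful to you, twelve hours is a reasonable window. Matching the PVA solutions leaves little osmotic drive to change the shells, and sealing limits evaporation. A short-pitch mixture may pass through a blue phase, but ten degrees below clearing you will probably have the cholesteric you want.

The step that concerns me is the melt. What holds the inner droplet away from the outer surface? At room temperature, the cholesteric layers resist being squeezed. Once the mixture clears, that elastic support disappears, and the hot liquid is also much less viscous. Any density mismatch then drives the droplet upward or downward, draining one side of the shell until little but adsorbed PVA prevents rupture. Much therefore depends on whether your grade protects the shells through the whole cycle, and that is known only from experiments, which so far are limited. With 5 wt% of 87–89% hydrolyzed PVA, short-pitch shells can survive heating and then burst within seconds of cooling back into the cholesteric phase. Longer chains do not help, whereas grades hydrolyzed to 98% or more keep shells intact. The reason is unsettled and other mixtures may be more forgiving, but your plan would probably leave little to film.

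I would use 5 wt% of 99+% hydrolyzed PVA, 85–124 kg/mol, in both aqueous phases, dissolving it beforehand at 90–95 °C. Keep your temperature program. Early in the session, take a few of the thinnest shells through clearing and cooling, and count them before and after, so that you confirm survival before committing the remaining mixture.

Intact shells may still be lopsided, so film the same region in each and interpret the comparison in terms of mean thickness. Expect an irregular fan texture that reorganizes very slowly, which suits what you want to measure.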